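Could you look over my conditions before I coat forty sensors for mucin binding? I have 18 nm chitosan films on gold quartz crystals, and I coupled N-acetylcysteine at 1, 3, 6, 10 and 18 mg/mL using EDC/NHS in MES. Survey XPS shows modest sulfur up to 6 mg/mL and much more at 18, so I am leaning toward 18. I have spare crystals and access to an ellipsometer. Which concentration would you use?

Find out which crystals still have their chitosan before you rank them by sulfur. Measure dry thickness against a spare treated with MES alone, and requantify your surveys with Au 4f included. Drop any condition that is thinner than that control. Gold climbing well past roughly half a percent supports detachment.

Your jump at 18 mg/mL could be N-acetylcysteine pushing the polymer off and sticking to the electrode. That explanation rests on indirect evidence, so also check that your complete mixtures are near pH 6.5, as acid strips chitosan too.

Then collect detailed S 2p scans. A component at 162 eV means gold-bound sulfur and disqualifies the condition. Keep a thinned crystal out even if it lacks that peak, because damage starts before the peak shows.

On what remains, scale total sulfur by the 164 eV share and use the lowest concentration where it stops growing. Expect weak signals. Run one crystal without EDC/NHS to gauge simple adsorption, and soak your chosen coating in running buffer for the length of an experiment. Remeasure thickness and sulfur before committing all forty.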